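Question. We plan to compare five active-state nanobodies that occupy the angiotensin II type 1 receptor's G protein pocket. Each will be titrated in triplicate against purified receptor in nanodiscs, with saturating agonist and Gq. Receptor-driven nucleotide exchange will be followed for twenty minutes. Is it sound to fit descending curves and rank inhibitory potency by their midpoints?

Model answer. Predicting inhibition from a binding site can fail when the binder also increases its target's supply. In yeast, such nanobodies can raise this receptor's agonist-driven output twofold to over tenfold without a basal rise, probably because chaperoning to the surface outweighs competition, although other pairs inhibit.

That route requires a cell that is making and transporting receptor. Purified nanodiscs provide a fixed amount, with no synthesis or delivery to improve, leaving competition with Gq to reduce exchange.

The usual analysis is sound. Subtract receptor-free background, normalize initial rates to wells without nanobody, fit inhibition curves, and compare the midpoints with their confidence intervals.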